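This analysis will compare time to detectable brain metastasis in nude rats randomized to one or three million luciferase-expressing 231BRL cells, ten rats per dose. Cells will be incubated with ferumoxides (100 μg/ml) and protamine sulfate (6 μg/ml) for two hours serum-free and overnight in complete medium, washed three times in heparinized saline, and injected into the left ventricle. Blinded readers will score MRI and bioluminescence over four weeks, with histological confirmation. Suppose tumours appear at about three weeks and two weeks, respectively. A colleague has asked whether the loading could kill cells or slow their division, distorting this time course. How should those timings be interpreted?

Let's put the dose effect beside the possible labelling effect. Tripling the inoculum gives a head start of about 1.6 doublings. If we assume a rough doubling time of three to four days in the brain, that buys five or six days, close to the week observed.

Could loading shift those times? We expect roughly 10 to 20 pg of iron per cell, held as coated particles in endosomes and dissolving slowly. This load and this low protamine dose are generally well tolerated, and the washes remove loose complexes. Even losing 10 percent of the cells would cost only 0.15 doublings, about half a day, in both groups. A week's delay would require losing roughly three quarters of them, which a routine viability count would reveal.

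Sustained slowing is also unlikely, because each division halves the load. After five divisions we have about 3 percent left, so most growth occurs in nearly unlabelled cells. Both groups also receive the same preparation, so loading would not create the gap.

We should therefore read the timings as a real dose effect: more cells seed the brain and reach detectable burden about a week sooner, within the resolution of the imaging schedule. These are times to detection and do not imply faster growth per cell. Loading is unlikely to have distorted them materially.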